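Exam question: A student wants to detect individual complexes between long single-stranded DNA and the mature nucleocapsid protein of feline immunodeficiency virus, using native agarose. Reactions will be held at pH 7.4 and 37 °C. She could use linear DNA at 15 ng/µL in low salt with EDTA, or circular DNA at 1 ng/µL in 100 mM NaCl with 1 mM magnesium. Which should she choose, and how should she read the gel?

Model answer: Both designs pair an extended polymer with a small cationic binder that may hold two segments at once. Contacts inside a molecule contract it, which can raise its mobility even as its mass rises. Contacts between molecules build large clusters, especially when molecules meet often. The first design may thus give an impressive signal in the well, which she would wrongly attribute to individual complexes.

The related HIV-1 protein NCp7 shows the distinction. Close to saturation, it compacts dilute circles in magnesium, and they run faster than unbound DNA. Aggregation is a separate step that produces smears and well retention, and it is promoted by excess protein and by the first design's concentrated, linear DNA, low salt and lack of magnesium.

She should choose the second design, while establishing the feline protein's thresholds for herself. She should incubate for 30 minutes, titrate through one protein per 8–10 nucleotides (300–375 nM), and search ahead of the free band as well as behind it. Atomic force microscopy should show separate compact particles if a fast band has been correctly assigned.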